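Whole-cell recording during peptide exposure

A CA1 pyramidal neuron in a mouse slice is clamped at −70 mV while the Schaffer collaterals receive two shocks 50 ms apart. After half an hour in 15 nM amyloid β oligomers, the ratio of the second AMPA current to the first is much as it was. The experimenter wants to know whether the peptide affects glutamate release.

A steady ratio leaves that question open. Release can rise at low oligomer doses and fall at higher ones, and even clamped currents depend on receptor availability. Measure release chiefly by FM1-43 or pHluorin imaging, which bypasses the receptors.

Oligomers may conceal an increase by desensitizing AMPA receptors at rest. This proposal is unreplicated, and laboratories dispute whether desensitization ordinarily lowers the ratio. For supporting evidence, repeat the recordings with 100 µM cyclothiazide, a desensitization blocker, in both peptide and vehicle groups. Establish the drug's own effect against time-matched cells without it.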